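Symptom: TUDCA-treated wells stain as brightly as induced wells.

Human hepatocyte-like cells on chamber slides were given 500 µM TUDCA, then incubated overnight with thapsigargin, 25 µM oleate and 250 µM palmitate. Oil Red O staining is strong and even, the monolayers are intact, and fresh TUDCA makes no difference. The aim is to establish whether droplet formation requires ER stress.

Reduce the palmitate before ruling out ER stress. Loads around 200 µM or higher can mask chaperone rescue entirely, even in healthy monolayers.

Repeat at 0, 50, 100 and 200 µM, leaving oleate constant. For each concentration, prepare fatty acids with and without thapsigargin, each with and without TUDCA. Fat supply alone causes considerable staining, so express TUDCA's reduction as a fraction of the extra lipid that thapsigargin produces at that concentration. Base your conclusion on the lowest load with a distinct excess, probably 0–50 µM, though your cells may differ.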